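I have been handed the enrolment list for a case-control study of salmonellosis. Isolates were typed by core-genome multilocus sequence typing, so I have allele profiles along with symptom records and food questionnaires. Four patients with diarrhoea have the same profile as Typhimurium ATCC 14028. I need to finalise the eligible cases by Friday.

Ordinarily I would drop these as control-strain contaminants, but that could discard real infections. This strain's descendants circulate outside laboratories, often with unchanged core genomes, so allele profiles cannot reveal their origin. I will ask each handling laboratory whether and when it used the strain, check assemblies for engineered markers (laboratory origin) or newly acquired natural plasmids or prophages (suggesting time outside), and review food, animal and laboratory exposures. All four remain provisional cases unless independent evidence indicates contamination, and their shared profile alone does not link them.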